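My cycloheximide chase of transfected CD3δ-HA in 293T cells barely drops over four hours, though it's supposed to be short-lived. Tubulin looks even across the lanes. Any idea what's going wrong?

My best bet is that you're making more CD3δ than the ERAD machinery can clear, which is easy in 293T cells. Even tubulin confirms loading, but it is too stable to show that translation stopped.

1. For overexpression, try 25, 100 and 300 ng of plasmid per six-well, made up to 1 µg with empty vector, and chase at 18 to 24 hours. If decay appears at the low doses, you have your answer.

2. The cycloheximide may not be working. Reprobe your existing lysates for c-Myc, which should be mostly gone within two hours. If it persists, make a fresh stock and use 100 µg/ml.

3. A saturated HA signal can hide a real drop. Run a twofold dilution series of time zero, and load less if the signal doesn't fall proportionally.

For the next chase, split one transfection across all the wells so they start equal, and collect at 0, 1, 2, 4 and 6 hours in SDS buffer to include any aggregated protein. Add a four-hour sample with 10 µM MG132, which should protect it. Expect a half-life of roughly one to two hours.

If it stays flat with those fixed, move to a weaker promoter or a low-expressing stable line, since even a diluted CMV plasmid can overload individual cells. You can also use a 35S pulse-chase to follow only newly made protein.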